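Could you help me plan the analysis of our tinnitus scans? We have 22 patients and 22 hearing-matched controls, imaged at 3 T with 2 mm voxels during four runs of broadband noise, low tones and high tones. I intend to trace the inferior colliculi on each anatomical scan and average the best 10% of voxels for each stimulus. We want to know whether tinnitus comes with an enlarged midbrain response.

Each amplitude will come from a handful of voxels, about three in a template colliculus at your resolution. A generous tracing might capture vessels or neighboring activity, while a template might miss a misaligned peak. Patients can be affected more than controls, so your planned analysis could show an increase that another outline removes. The evidence is limited and the cause unsettled, so test it in your scans.

First, name your primary analysis, trace blind to diagnosis and add an atlas template. That second outline is the most important addition.

Next, extract three measures per mask: the top 10% by each stimulus's t-statistic, the top 10% by an all-stimuli F-test, and the whole-mask mean. Use the F-selected voxels when comparing stimuli. Convert each to 100 × mean coefficient / mean baseline in those voxels.

Then, with participants and model unchanged, report group means, differences and confidence intervals. Test whether tracing-minus-template values differ between groups. Investigate disagreements through mask volumes, registration, temporal signal-to-noise and voxel positions.

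Claim an increase only if both outlines give a similar one. Even then, reduced sound tolerance could explain it.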